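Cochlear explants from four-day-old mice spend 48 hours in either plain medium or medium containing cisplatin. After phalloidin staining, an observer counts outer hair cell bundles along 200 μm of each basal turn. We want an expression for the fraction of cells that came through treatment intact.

Each visible bundle either tops a cell or was left behind when cisplatin decapitated one. If the mean bundle count is B and a fraction d lack bodies, intact cells number B(1 − d). Therefore:

Intact survival = (treated B / control B) × (1 − treated d) / (1 − control d).

Because cisplatin raises d, the plain bundle ratio runs high, probably by several percent, though that size is poorly established. Measure d in both groups by adding myosin VIIa staining and checking, plane by plane, whether each bundle has its own body.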